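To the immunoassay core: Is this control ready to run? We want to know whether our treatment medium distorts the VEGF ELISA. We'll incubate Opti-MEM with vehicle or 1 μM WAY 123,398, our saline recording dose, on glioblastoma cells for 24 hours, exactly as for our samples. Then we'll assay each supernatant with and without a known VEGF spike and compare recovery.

You are taking a dose from one solution into another, where it may be less active. Indeed, this blocker loses much of its effect within minutes in warm Opti-MEM, even without serum. That misleads people when their conclusion requires the channel to have been blocked: unchanged secretion means little until block is measured with incubated medium.

Your question, however, is whether this liquid alters the ELISA reading. Whatever happens to the drug in your samples will also happen in the control, since they are prepared identically, and recovery doesn't depend on any current being blocked.

Go ahead as written. Use a spike that keeps readings within the standard curve, subtract each unspiked value, and compare the fraction recovered between drug and vehicle supernatants.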